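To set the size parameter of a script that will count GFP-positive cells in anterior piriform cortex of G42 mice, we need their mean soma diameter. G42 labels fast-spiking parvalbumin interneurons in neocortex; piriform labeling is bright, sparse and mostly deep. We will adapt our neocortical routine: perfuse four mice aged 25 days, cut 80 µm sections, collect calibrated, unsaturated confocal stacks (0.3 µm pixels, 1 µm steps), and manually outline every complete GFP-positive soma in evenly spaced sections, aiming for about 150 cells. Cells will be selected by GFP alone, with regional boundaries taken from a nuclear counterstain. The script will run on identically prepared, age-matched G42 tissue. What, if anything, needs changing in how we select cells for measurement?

What you'll be measuring is the outline of GFP fluorescence in a cell body, so my first thought is whether green means the same thing in piriform as in neocortex. It may not, since a transgene can label different cell types in different regions, and some parvalbumin cells may carry no label. But the script is going to count GFP-positive cells in the same line, at the same age, prepared the same way. A green cell lacking parvalbumin still belongs in your sample, and an unlabeled parvalbumin cell is invisible to you and the script alike. Selecting with a second marker would move you away from the population you need.

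Could something else pass for a green soma, or a real one be missed? With bright, sparse labeling, faint autofluorescence and merged neighbors should be easy to distinguish, and the stacks let you follow a thick dendrite and see what it is. Even a 10 µm soma spans over 30 pixels and about ten planes, so small cells won't slip through the sampling.

Taking only complete somata does slightly favor small cells, because large ones are cut more often. Suppose diameters average 15 µm with a standard deviation of 3 µm. The chance of fitting inside a section scales with 80 minus the diameter, so the mean shifts by about the variance divided by 65, or 0.14 µm. That's less than half a pixel.

Then there's the concentration of cells in deep layers. If superficial cells differ in size, choosing only the richest fields could skew the mean. But you're outlining every complete soma in evenly spaced sections, with boundaries drawn from the counterstain, so each layer contributes roughly as it will when the script runs. With that same spread, 150 cells give a standard error near 0.25 µm, somewhat more with variation among the four mice, which is ample for a size setting.

I'd leave the selection as it is and go ahead with GFP alone.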